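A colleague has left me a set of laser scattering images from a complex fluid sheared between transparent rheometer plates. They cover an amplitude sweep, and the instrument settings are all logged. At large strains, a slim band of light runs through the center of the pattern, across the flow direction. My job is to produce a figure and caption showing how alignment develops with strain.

Ordinarily I would plot intensity around a ring and call the peak sharpness alignment, but that credits the sample with any streak made by the plates or optics. Crossed polarizers would not protect me. Nor does the strain dependence, because larger oscillations carry more of the glass through the beam.

So I will start at the instrument, restore the logged settings, and photograph the fixture with nothing loaded. The essential part is repeating this at several lower-plate rotations, and preferably upper ones, since I could land on a clear spot by luck.

Should the band appear, I will clean and remeasure. If it persists, I will size a mask from the blanks, apply it to the whole sweep, and treat the covered pixels as missing before making ring profiles. If all blanks are clear and the band follows strain reproducibly after cleaning and reloading, I will keep it as micron-scale structure.

My caption will name the control, any confirmed artifact, and the masked sectors. If I cannot get instrument time, it must say that the band's origin is undetermined.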